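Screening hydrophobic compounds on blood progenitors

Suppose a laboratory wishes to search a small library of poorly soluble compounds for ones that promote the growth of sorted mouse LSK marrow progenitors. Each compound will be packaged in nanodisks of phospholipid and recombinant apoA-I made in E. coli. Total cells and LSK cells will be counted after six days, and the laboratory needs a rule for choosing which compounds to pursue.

Each count in such a screen comes from cells exposed to a compound and a carrier together. Empty disks raise total and absolute LSK numbers in these cultures, so even an inactive compound can look like a hit against buffer. An early β-catenin assay will not expose this, because empty disks give no measurable rise at 24 hours.

Make empty disks in parallel from the library's disk materials, and run them with buffer wells for all six days. Matching disk dose and residual detergent is good practice. Use absolute counts, as percentages can disguise expansion, and evaluate every compound against empty disks.

Is this sure to solve the problem? It provides the right baseline, and a consistent difference between empty disks and buffer does show that the carrier preparation is active. It neither removes that activity nor identifies its source, which could be the disks themselves or possibly endotoxin accompanying the bacterially produced apoA-I. Choosing hits does not require settling the cause. Pursue the compounds that reproducibly exceed the empty-disk counts.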